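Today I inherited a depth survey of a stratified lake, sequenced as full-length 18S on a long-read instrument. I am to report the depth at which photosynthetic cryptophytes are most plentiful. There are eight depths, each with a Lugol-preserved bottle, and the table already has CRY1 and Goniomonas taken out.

Longer reads still cannot show me a chloroplast. Aplastidic cryptophytes apparently get assigned to photosynthetic genera, so the maximum in this trimmed table could be a layer of heterotrophs. My profile has to come from the bottles. I will settle each sample, count and measure only cryptophytes with chloroplasts, and sum cell concentration times mean cell volume across taxa. The depth with the greatest biovolume is my answer. Support for this hidden population is still thin, so I will plot reads separately and look for peaks that lack plastidic cells.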